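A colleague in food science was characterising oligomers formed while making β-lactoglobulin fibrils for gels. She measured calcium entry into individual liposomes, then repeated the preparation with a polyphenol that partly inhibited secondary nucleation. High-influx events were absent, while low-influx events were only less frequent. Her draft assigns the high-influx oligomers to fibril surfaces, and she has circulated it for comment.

The assignment should come out, even in tentative form. Partial inhibition does not explain complete loss, so the polyphenol may be neutralising finished oligomers. She should check by adding it to untreated aggregates. To establish origin, she should follow each event class against fibril growth, repeat with 2% seeds, and use a chemically unrelated secondary-nucleation inhibitor. A class that appears early, becomes scarce with seeding and withstands the second inhibitor is mainly primary. The surviving low-influx class could well be the secondary one. Until those checks agree, her draft should leave both origins undetermined.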